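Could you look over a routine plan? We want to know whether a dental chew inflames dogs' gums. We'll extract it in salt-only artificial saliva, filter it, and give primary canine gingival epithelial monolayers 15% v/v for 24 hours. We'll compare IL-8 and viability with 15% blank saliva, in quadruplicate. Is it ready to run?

Your only baseline is itself a treatment. When a baseline moves the readout as the product would, subtracting it can erase a real effect. An antiviral coating can look useless beside bare steel, because steel alone can deplete recoverable virus during long wet contact.

Your blank could likewise make an irritating chew look mild. In human oral epithelial monolayers, 5–20% salt-only saliva can raise IL-8 up to about 15-fold with normal viability, for unknown reasons. The evidence is thin, and for dogs this is only a suspicion.

Settle it by testing 1, 2.5, 5, 10 and 20% blank against medium alone. Use the highest percentage within a preset tolerance, and confirm that a known inflammatory stimulus still registers. If none passes, extract in medium or pilot a 3D tissue.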